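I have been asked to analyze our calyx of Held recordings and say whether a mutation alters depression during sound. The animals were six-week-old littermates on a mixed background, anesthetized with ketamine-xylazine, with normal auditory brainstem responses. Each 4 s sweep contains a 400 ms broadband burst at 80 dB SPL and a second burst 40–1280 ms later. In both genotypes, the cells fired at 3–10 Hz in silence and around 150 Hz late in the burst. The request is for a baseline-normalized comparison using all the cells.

Before dividing by a baseline, I should ask what state the synapse was in. Fast spontaneous firing probably depresses the calyx ahead of any sound, leaving little further decline to see. That is the concern in 129S2 × C57BL/6J hybrids, which idle at roughly 60 Hz, and it would be a reason to move to young adult C57BL/6J mice and analyze cells below 20 Hz separately.

These cells all fire at 10 Hz or less in silence. Every one is already in the informative range, and the genotypes have similar resting and driven rates. I have no fast group to split off and no reason to ask for new breeding. The requested analysis is right, so I will do it as follows.

1. I will measure each extracellular EPSP by its maximum rate of rise, since the peak runs into the postsynaptic spike.
2. For each cell, I will average the events preceding the first burst to get a baseline, collecting them across sweeps because they are sparse.
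3. I will divide the mean from the burst's final 50 ms by that baseline. One minus this ratio is the fractional depression.
4. I will look over the controls. Wild-type cells this quiet should end up at roughly 60% of their starting strength.
5. I will plot strength at the start of the second burst against the gap and fit an exponential recovery, expecting a wild-type time constant somewhere near 200 ms.
6. I will compare depression and recovery between genotypes using all the cells, with mouse as a random effect, and report the differences with confidence intervals.

The firing rates will go in the summary table alongside the numbers of cells and animals. I can start on event detection this afternoon.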